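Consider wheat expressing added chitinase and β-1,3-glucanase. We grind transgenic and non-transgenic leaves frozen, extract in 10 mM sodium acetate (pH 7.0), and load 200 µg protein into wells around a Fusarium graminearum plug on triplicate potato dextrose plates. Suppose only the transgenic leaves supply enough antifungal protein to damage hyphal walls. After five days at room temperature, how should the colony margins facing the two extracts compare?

I picture a hyphal tip leaving the plug. For its first hours it meets only rich agar, while the extracts soak outward from the wells. The enzymes should arrive active, since frozen grinding and a mild aqueous extraction are gentle on these generally robust plant proteins, and the slightly acidic agar suits them.

Could the acetate hurt the tip first? Acetate inhibits fungi mainly as the undissociated acid, which crosses the membrane and acidifies the cytoplasm. At pH 7.0, that is only about 0.06 mM of the 10 mM total. Even at the agar's pH of roughly 5.6, it would be little over 1 mM before dilution. During the day or two that the tip probably takes to arrive, this small molecule spreads into a much larger volume, falling well below the several millimolar of free acid I would roughly expect strong inhibition to need. Both extracts also contain the same buffer, so it cannot explain a difference between them.

The proteins diffuse more slowly and stay concentrated near their wells. Approaching the transgenic extract, the tip exposes new chitin and glucan that are not yet fully cross-linked. The enzymes cut these, and within minutes to hours the tip swells, stalls or bursts. I wonder whether five days lets the fungus recover and hide this. Branches may creep into the zone as activity fades, but with a damaging dose of fairly stable enzymes, I expect that to narrow the zone rather than erase it.

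I therefore expect the margin facing the transgenic extract to be held back, looking flattened or indented, with a clear or sparsely colonised zone near the well. The margin facing the non-transgenic extract should advance normally, up to or over its well.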